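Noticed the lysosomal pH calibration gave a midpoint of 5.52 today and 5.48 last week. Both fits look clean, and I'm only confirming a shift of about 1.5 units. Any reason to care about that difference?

No. A difference of 0.04 pH units is ordinary day-to-day variation, about what you'd get from the pH meter or a small temperature change when making up the buffers. It's also under 3% of the shift you're confirming, so it won't change your conclusion.

Convert each day's measurements using that day's calibration and carry on. If treated and control samples were measured in the same session, a small offset in the midpoint largely cancels out of their difference anyway.

With a shift that large, just make sure both ends fall within the responsive part of the curve, roughly pH 4.5 to 6.5 for your midpoint. If the treated values sit near the plateau, the shift is still real, but report it as a lower bound.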